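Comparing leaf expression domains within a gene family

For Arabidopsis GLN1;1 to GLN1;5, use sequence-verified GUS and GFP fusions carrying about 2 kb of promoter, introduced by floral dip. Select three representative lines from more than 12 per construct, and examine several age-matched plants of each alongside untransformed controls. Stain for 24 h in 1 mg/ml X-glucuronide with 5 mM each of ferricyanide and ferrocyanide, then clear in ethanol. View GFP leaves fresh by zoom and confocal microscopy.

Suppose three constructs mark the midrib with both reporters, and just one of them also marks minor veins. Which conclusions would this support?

I start with what makes the signal. Blue precipitate reports accumulated GUS activity wherever substrate penetrates, while green fluorescence could come from GFP or from lignified xylem. If these promoters were silent in veins, I would see no blue and only the fluorescence present in untransformed leaves, so the controls cover a false midrib signal.

Could the minor-vein difference be a staining effect? A 24 h incubation gives the reaction intermediate opportunity to spread, but 5 mM ferricyanide and ferrocyanide favour local precipitation, and diffusion would produce halos rather than trace a fine network. The oxidants and uneven penetration can hide weak activity, but GFP needs neither substrate nor oxidant. Agreement between the reporters makes a staining artefact unlikely, although both have detection limits.

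I also wonder whether a randomly inserted 2 kb fragment represents the native gene. Neighbouring DNA would have to impose the same vein pattern on independent insertions of both reporters, which is implausible with representative lines chosen from more than twelve. Missing regulatory elements would affect both reporters alike, but 2 kb usually captures much of the tissue specificity in the compact Arabidopsis genome, and nothing here suggests an exception.

I would conclude that three promoters have overlapping activity in the midrib, and that one has a broader detectable domain extending into minor veins, under these conditions and at this age. That reasonably indicates overlapping but distinct expression of the genes. It suggests shared midrib roles and a particular minor-vein role, although redundancy would need mutant evidence, and unmarked veins could still have weak expression.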